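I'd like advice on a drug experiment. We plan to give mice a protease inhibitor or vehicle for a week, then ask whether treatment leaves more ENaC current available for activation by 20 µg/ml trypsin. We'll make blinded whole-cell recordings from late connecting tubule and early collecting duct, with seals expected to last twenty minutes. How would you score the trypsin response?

You are free to measure long after the stimulus, and that freedom needs care. When the things that respond are also liable to be lost, delay removes the very evidence you want. Mouse embryos carrying enough rat cells to build their missing kidneys die well before birth, so collecting late can suggest that the rescue never worked.

The mechanism differs, but your activated current is perishable too. It usually reaches its maximum in 3–5 minutes and then diminishes, probably because channels are degraded. Using the whole life of the seal could make an effective inhibitor look useless. Separately, this segment's current increases slowly on its own, which a simple before-and-after ratio would credit to trypsin.

Score every cell at +3 minutes against a time-matched control. Alternate washout and 4 µM amiloride on a two-minute cycle for the entire recording. After two baseline cycles, add trypsin to both solutions and continue beyond five minutes. Divide the amiloride-sensitive current at +3 minutes by the second baseline, at −1 minute. Give separate cells from both drug and vehicle mice a mock exchange, and subtract the appropriate mean mock ratio from each trypsin-treated cell's value.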